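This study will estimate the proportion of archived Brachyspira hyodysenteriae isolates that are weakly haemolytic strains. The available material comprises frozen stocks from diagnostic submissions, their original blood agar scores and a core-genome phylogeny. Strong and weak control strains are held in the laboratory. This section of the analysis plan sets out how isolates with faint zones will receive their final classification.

Confirmation at one matched broth density is customary, but it can misclassify strains whose activity appears later. We will therefore compare supernatants from independent cultures with strong and weak controls at both OD600 0.25 and 0.55, starting with candidates outside the main weak lineage and one member of it. Only isolates clearly below the strong reference at both densities will count as weak. Those catching up will be recorded as strong and density dependent, and those lacking the later measurement as unresolved. Because 0.55 is not a validated threshold, rising activity will prompt a further harvest.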